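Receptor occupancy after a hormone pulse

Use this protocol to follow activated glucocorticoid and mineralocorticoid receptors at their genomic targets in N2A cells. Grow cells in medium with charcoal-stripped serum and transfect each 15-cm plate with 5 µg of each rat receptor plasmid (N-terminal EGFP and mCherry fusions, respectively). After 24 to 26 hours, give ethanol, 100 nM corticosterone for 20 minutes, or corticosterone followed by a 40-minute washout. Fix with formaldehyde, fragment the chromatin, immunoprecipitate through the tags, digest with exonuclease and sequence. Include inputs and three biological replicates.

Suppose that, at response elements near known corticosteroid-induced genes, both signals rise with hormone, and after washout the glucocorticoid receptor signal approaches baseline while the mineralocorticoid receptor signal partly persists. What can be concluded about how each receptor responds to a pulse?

Your signal counts tagged receptor crosslinked to a site at the moment of fixation. A bulky N-terminal tag could weaken transcriptional activation, but that step lies downstream of what you measure. Both fusions are recruited to the expected elements by hormone, and a tag would have to alter one receptor's release substantially to create this difference. That is unlikely with the tags far from the DNA-binding and ligand-binding domains.

The hormone may also leave incompletely. Carrying over just 1% gives 1 nM, enough to occupy much of the high-affinity mineralocorticoid receptor but little glucocorticoid receptor. Several medium changes should leave far less, although cells retain some steroid. Rebinding of those traces reflects the same affinity difference that operates as a natural pulse declines, so it affects the explanation more than the finding.

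You can conclude that both receptors are recruited by the pulse, and that glucocorticoid receptor occupancy largely reverses within 40 minutes while mineralocorticoid receptor occupancy outlasts it, consistent with tighter corticosterone binding. This describes population occupancy in transfected cells, with each receptor compared against its own baseline. It doesn't show that individual molecules stay on DNA for 40 minutes, or that transcription continues.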